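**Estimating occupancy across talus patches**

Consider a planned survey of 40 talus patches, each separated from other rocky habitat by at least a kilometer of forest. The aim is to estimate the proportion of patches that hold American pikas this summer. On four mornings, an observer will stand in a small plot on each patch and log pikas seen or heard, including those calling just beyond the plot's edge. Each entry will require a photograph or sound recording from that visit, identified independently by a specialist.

The choice of model depends on what a detection is meant to establish. When the question concerns a small plot, a call may be wrongly placed inside it, or old scat may be judged fresh. In pika surveys of that kind, allowing true and false detection probabilities for each sign reduces estimated initial occupancy by roughly a quarter, and results should be given both with and without false positives.

Here the unit is the whole patch. A pika calling from just beyond the plot is valid evidence that the patch is occupied, and other patches are out of earshot. Photographs and recordings come from animals present that morning, and their species is independently confirmed. Every detection thus belongs to the right species, season, and place.

The error that remains is missing a pika that stays silent and hidden, which the standard occupancy model handles. Score each morning 1 if a pika was seen or heard and 0 otherwise, fit the standard model to the four-visit histories, and report patch occupancy with its interval.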